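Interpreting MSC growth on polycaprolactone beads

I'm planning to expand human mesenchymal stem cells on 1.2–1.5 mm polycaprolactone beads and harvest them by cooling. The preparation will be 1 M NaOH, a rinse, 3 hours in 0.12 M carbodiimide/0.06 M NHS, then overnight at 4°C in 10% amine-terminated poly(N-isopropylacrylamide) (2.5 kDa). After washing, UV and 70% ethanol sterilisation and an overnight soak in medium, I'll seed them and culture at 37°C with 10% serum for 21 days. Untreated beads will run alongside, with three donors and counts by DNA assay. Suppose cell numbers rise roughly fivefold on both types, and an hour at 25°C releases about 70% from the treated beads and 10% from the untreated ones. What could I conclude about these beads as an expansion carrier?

The first consideration is whether the coating hinders growth. At 37°C, poly(N-isopropylacrylamide) is collapsed and can adsorb serum proteins. Thick layers can resist attachment, but short 2.5 kDa grafts should form a thin one. A penalty large enough to matter would appear as a lower yield, and both bead types give fivefold growth.

The two types also differ in more than the polymer, since NaOH roughens the surface and adds carboxyl groups. A benefit from etching could therefore conceal a small coating penalty. That would affect a claim that the polymer itself is neutral, but not the performance of the finished carrier. Etching is also unlikely to explain a rise in cold release from 10% to 70%, because it provides no temperature switch and generally strengthens adhesion.

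The reasonable conclusion is that the treated beads support expansion about as well as untreated polycaprolactone and allow most cells to be harvested by cooling. Fivefold growth with 70% release gives roughly 3.5 harvested cells per starting cell, against 0.5 from untreated beads. That makes them a workable carrier, with modest expansion over 21 days. Viability, reattachment, surface markers and differentiation of the released cells are the next things to establish.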